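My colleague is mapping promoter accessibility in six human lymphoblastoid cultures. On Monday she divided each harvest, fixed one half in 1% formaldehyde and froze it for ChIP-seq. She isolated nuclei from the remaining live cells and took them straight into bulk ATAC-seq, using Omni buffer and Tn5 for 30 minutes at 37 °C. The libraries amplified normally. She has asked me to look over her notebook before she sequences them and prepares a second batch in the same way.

Keep the reaction at 37 °C and send the libraries for sequencing. The nuclei that met the Tn5 came directly from live cells, and the formaldehyde went only into the portion reserved for ChIP-seq.

A different temperature becomes worthwhile when the ATAC-seq material itself has been crosslinked. In that case, 55 °C can lift transcription start site (TSS) enrichment by around 50%, helping promoters and possibly CTCF sites in exchange for more mitochondrial reads and marginally thinner enhancer coverage. Native chromatin loses TSS enrichment when tagmented that hot, so turning up the block would weaken the very signal she wants. Her libraries need no crosslink reversal either.

Ordinary quality control is enough once the reads arrive. She should calculate enrichment as the height of the aggregate TSS peak over the coverage 2 kb away, note the mitochondrial percentage, and measure the share of nuclear reads falling in a pooled peak set. The second batch can go ahead exactly as written, which will also keep it comparable with the first.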